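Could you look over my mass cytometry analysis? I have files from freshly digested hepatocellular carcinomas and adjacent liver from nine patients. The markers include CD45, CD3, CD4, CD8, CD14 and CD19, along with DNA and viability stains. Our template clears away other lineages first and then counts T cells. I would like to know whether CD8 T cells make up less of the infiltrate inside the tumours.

Running that template could exaggerate or create a tumour CD8 deficit. Lineage cleanup usually removes CD14-positive events, yet liver CD8 T cells, including potent cytokine producers, can acquire CD14, and tumours may hold more of them.

Remove any CD14-negative requirement. Select live singlets using viability, DNA and event length, then count cells positive for CD45, CD3 and CD8. Inspect CD14 afterwards, checking that positives have single-cell DNA and CD45 levels. Report totals and both subsets. Other labs' experience varies, so determine the CD14-positive fraction in every tumour and its matched liver.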